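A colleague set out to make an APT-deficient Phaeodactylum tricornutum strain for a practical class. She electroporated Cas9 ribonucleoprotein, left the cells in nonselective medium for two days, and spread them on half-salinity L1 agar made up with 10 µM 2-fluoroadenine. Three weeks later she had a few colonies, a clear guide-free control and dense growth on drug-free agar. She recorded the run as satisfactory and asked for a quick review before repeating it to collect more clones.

Add adenine at 5 mg/L to the next batch of selection agar, keeping the 2-fluoroadenine at 10 µM. Her handling and controls were sound, but plates containing only the drug probably lost a good share of the knockouts she made. Dense growth on drug-free agar cannot reveal that loss, since it mostly reflects unedited cells.

She may object that a mutant without APT should have no use for adenine, or that this dose is toxic to the parent strain. Both objections are reasonable, yet the supplement considerably improves the recovery of new knockouts and leaves selection effective. Why it does so is unresolved.

Direct evidence is sparse, so the repeat should also measure the gain. She should put half the cells on each recipe and plate guide-free cells on both, expecting those controls to remain empty. After two weeks or longer, she should restreak, sequence both APT alleles, and compare confirmed knockouts per cell plated. The wild-type stock for the class should stay in its normal medium, without adenine.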